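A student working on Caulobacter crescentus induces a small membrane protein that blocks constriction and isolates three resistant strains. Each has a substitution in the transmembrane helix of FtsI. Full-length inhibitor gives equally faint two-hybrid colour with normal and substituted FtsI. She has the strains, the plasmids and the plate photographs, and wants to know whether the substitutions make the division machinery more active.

**Question 1. What should she do first, and why are the plates insufficient?**

She should look at where the inhibitor goes. Changes clustered in one helix may disrupt its docking site, and full-length two-hybrid colour can persist even when recruitment fails. She should install each allele at the native locus so that no normal FtsI remains, then image fluorescent inhibitor with a differently coloured ring marker. Her score is inhibitor-positive rings divided by all marked rings. Intact rings with diffuse inhibitor indicate failed recruitment only if the fusion is uncleaved and similarly abundant. Rapid degradation calls for deleting the responsible protease, where viable, in all compared strains.

**Question 2. How should she reassess binding?**

She should use truncations and domain swaps with a topologically similar protein to find a stable segment sufficient for localization. Whether it blocks constriction is scored separately, because targeting and inhibition can require different parts. If such a segment exists, she tests it by two-hybrid assay against each FtsI version, beside the full-length inhibitor. She then co-immunoprecipitates it with FtsI from Caulobacter, dividing mutant recovery by wild-type recovery across biological replicates. To establish specificity, she checks that localization disappears on depleting FtsI but survives depletion of another complex member. Changing the inhibitor's proposed interface should abolish both localization and arrest. A structural prediction cannot replace these tests.

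**Question 3. Which outcomes would distinguish the explanations?**

She also needs cell lengths without inhibitor, as hyperactive mutants tend to be short. Normal length, lost localization and weakened segment binding together support impaired recruitment. Short cells or continued recruitment would send her towards activation or tolerance, and activating mutations are a real route to resistance. Evidence on how often full-length assays mislead is lacking, so she should assess each strain before assigning either mechanism.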